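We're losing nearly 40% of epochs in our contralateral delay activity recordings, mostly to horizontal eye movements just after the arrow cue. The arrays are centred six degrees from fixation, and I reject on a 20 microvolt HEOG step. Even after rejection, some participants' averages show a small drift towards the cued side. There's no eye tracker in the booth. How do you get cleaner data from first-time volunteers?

Fixation training usually helps most, because novices don't know they're moving their eyes. Show them their live HEOG while they look left and right, then run 50 to 100 practice trials with immediate feedback until about nine in ten are clean. Keep giving feedback between short blocks.

Six degrees also invites saccades, so I'd centre the arrays at three to four. Use a clear fixation target with a small cue right beside it, and shorten the cue to about 200 ms, followed by a jittered 300 to 400 ms gap. If arrows still pull the eyes, try a symmetrical colour cue or cue one side for a whole block.

Check some rejected epochs by eye as well. At roughly 16 microvolts per degree, your threshold catches movements a little over one degree. If rejections lack a clear step, improve electrode contact and use a step detector with a 100 to 200 ms window.

Smaller movements survive that threshold, which explains the drift. Average HEOG separately for left and right cues, using a pre-cue baseline. Residuals under about 3 microvolts are conventionally acceptable and contribute little at posterior sites. Above that, tighten rejection towards 15 microvolts or exclude the participant by a preset rule. ICA won't rescue these trials, since the stimuli still landed on the wrong part of the retina.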